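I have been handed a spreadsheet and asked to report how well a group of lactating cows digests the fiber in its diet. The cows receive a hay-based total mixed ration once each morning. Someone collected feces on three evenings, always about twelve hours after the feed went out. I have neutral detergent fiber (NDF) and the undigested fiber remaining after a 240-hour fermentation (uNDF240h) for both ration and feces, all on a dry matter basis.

The arithmetic is easy: NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. But can I call the answer a daily mean?

Probably not. With this feeding routine, fecal uNDF240h tends to bottom out in the first four hours after delivery and crest at around twelve. Fecal NDF moves proportionally less, so those evening samples will make digestion look better than it is. Averaging three evenings just gives me a steadier estimate of the crest.

I will report the figure as probably near the daily maximum, with the mean somewhat lower. The excess might be one to three percentage points, but the evidence is too slight for me to subtract anything.

For the next round, I will request three days of samples at 8 hours after feeding, or at both 12 and 24 hours, averaged. I can test that choice in several cows against composites covering the clock every 2–3 hours, and move the time if the differences keep pointing one way.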